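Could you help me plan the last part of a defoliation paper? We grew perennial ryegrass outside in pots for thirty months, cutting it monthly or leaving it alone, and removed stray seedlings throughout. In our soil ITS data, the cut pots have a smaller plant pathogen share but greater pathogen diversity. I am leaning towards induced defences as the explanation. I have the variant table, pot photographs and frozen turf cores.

Hold off on defences, because both patterns could come from one fungus declining. That would shrink the total and raise evenness together. Its host might be moss, which seedling removal leaves behind.

Start with the variant table. Express each variant's difference in mean relative abundance between treatments as a fraction of the guild's difference. Check the identification and published hosts of those with the largest fractions. Pyrenophora would be plausible on ryegrass, whereas Eocronartium would point to moss, although both carry the same guild label.

Then fit abundance and diversity again, dropping first the top variant and then all specialists on other hosts. Put these estimates next to the originals. If both effects depend on a moss parasite, the paper should report its response and leave pressure on ryegrass unresolved. If grass pathogens carry them, defences are worth testing.

Finally, compare the variant's abundance with moss cover in your photographs, and sequence moss and grass from the cores separately. Support for the moss route is still slight, and absence from bare pots would not reveal the host.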